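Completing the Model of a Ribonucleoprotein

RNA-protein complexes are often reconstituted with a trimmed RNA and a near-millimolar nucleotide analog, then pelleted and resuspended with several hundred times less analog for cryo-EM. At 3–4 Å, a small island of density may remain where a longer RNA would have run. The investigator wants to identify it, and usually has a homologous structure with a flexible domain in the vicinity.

Naming the island after that domain risks turning a preparation artifact into a mechanism. An unoccupied RNA site can bind free nucleotide, and nominal dilution does not guarantee its removal. Consider each reagent at the highest concentration the complex encountered. When density is isolated and matches a nucleotide in size, fit the added analog first, seeking a stacked base and phosphates near positive charges. Describe a convincing fit as probably acquired during assembly. How often this happens is unknown, and preparing the complex without that analog is the direct test.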